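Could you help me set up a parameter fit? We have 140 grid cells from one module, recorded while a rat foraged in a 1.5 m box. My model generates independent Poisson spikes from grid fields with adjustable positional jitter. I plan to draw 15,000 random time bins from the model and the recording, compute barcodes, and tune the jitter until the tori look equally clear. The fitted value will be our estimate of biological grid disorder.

That fit could mistake a sampling effect for disorder. Random bins largely hide a recorded torus but favor a Poisson one, so you would probably add too much jitter. Keeping the most active bins reverses the advantage.

Run the fit under both rules, using equally sized movement subsets from both datasets. Add a control whose rates share one rectified sum of cosines, averaging one, at your spike spectra's peak frequencies. It should respond to selection like your recording. Report both fits, and avoid interpreting the jitter biologically if they disagree.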